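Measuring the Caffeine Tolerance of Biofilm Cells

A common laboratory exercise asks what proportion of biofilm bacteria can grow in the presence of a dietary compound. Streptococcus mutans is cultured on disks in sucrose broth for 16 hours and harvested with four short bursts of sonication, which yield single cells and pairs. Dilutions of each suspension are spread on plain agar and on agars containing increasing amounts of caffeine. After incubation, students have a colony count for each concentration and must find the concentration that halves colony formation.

The ordinary calculation is appropriate here, as the order of the steps shows. Caffeine complicates harvesting when it acts on an intact, living biofilm. Over a few hours it can make the film harder to break apart, seemingly because stressed cells display a lectin that grips the glucan matrix. Experiments of that design need a sonication routine chosen on the most resistant treated group.

In this exercise, the bacteria first encounter caffeine on the agar, after they have been separated. All plates in a series receive the same suspension, so caffeine cannot have affected how well it was dispersed. The four bursts are sufficient.

Select plates bearing roughly 30 to 300 colonies, and correct each count for dilution and plated volume. Divide the titer on each caffeine agar by the titer on plain agar from the same disk. Plot this plating efficiency against concentration, and interpolate to find where it crosses 0.5. Repeat the calculation for independently grown biofilms, and report the average concentration with its spread and the incubation time.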